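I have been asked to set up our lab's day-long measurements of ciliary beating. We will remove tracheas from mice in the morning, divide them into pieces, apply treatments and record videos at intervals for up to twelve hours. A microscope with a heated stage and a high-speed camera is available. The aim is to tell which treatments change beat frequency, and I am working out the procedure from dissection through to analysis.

My instinct is to reach for a buffered saline with calcium and magnesium, but cilia slow even in Dulbecco's phosphate-buffered saline. What they need added is potassium and glucose. Warm plain saline lets them stop within about six hours, and potassium alone buys only a couple of hours of normal function.

First, I'll weigh out 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. I won't reduce the glucose, since lower amounts are untested.

Second, I'll dissect, hold and image in that solution, keeping tissue at 37–37.5 °C without added CO₂. Even dissecting in cold plain saline can silence over a third of the beating cells, and hours of refrigeration can cost about half.

Third, I must design around drift. Frequency lasts twelve hours but rises by something like a third, for unknown reasons, and complete medium shows a rise too. A before-and-after comparison would make an inert treatment look stimulating. Each treated piece needs an untreated partner from the same mouse, filmed at the same time.

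Fourth, I'll record one second at about 300 frames per second for frequency, then ten seconds at 30 to count beating cells per field and track 1 µm beads. Scattered survivors can beat normally while transporting nothing. Directionality is net displacement divided by path length. Fresh tissue should exceed 0.9, and about 0.2 means Brownian motion. Flow may slow late in the day even in complete medium.

Finally, the evidence is thin and covers only frequency for this recipe. Before testing treatments, I'll run a full-length pilot beside L-15 with 10% fetal bovine serum, measuring drift, flow, viability and pH. I can't assume it works for human tissue, cultured cells or longer sessions, and experiments that depend on extracellular calcium or controlled pH will still need calcium or a buffer.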